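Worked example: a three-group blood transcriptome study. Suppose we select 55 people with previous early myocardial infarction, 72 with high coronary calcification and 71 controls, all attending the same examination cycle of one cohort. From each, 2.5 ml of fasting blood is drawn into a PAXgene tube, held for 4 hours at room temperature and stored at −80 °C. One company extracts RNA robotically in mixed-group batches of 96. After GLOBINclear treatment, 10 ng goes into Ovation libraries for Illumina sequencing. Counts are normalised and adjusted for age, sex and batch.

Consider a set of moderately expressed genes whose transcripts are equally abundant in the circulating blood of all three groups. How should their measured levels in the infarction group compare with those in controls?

Let's start with a transcript in the vein and follow it. In the PAXgene tube, cells lyse and RNA is stabilised, so transcription and most decay stop promptly. Four hours at room temperature is within the intended handling and allows lysis to finish. We then freeze the tube, pellet the RNA and extract it, losing some along the way.

Could one group's RNA end up more degraded or less pure? That would matter, because damaged transcripts are recovered and copied unevenly. But we would need a systematic difference between groups, and everyone shares an examination cycle, tube type, storage temperature and extraction company, with groups mixed within batches. An infarction years earlier gives us no evident route to poorer RNA in the tube. We should get some scatter between samples, with little group bias.

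Next, GLOBINclear removes globin RNA and a little other material, and Ovation amplifies some sequences better than others. Those biases apply to the same gene in every group, so they largely cancel. Ten nanograms represents roughly a thousand cells' worth of RNA or more, which is enough to sample moderately expressed genes well.

Finally, our counts are relative, so a large shift in other transcripts could move these genes artificially. Globin depletion removes the biggest source of that, and normalisation should handle the modest cell-composition differences expected in stable cohort participants.

We should therefore measure essentially the same levels in the infarction group and controls, with fold changes centred on 1. About 5% may reach an unadjusted p below 0.05 by chance, and few or none should survive correction.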